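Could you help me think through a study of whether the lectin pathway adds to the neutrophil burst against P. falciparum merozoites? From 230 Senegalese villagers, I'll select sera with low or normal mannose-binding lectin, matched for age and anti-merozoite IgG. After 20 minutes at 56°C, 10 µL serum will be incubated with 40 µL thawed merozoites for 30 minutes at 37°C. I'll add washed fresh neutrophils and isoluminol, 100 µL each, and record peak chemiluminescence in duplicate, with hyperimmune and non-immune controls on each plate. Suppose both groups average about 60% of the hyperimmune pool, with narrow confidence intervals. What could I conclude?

For the lectin pathway to add to the burst, mannose-binding lectin (MBL) must bind the merozoites, and its associated proteases must cleave C4 and C2 to form the convertase that deposits C3 fragments and leads to C5a release. Your 56°C step interrupts that sequence. C2 is very heat-labile, as is factor B, which amplifies deposition, and 20 minutes is enough to remove most or all of the activity. Washed neutrophils will not replenish it to any useful extent.

Heating both groups alike does not rescue the comparison, because it removes the very activity in which they were chosen to differ. IgG survives, and you have matched the groups for it, so similar bursts are expected whether the lectin pathway normally contributes a great deal or nothing. Narrow confidence intervals only make that antibody-driven similarity more precise.

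To test your question, use unheated sera that were separated promptly and stored at −80°C, and confirm their complement activity. Run heated aliquots alongside, and measure C4 or C3 deposition on the merozoites. Adding purified MBL to the low sera and blocking MASP-2 in the normal sera would tie any difference to the pathway.

From the present design, you could conclude that the two groups support similar bursts once complement is inactivated. You could not conclude anything about whether the lectin pathway contributes in intact serum.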